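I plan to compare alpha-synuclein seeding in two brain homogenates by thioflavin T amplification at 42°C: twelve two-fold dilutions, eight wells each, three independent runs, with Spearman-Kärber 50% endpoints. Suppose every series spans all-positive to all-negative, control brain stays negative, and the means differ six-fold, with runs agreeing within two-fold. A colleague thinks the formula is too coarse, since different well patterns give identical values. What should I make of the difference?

Your colleague is right that different patterns can give the same value. With equal spacing and replication, the Spearman-Kärber endpoint depends only on the total number of positive wells. The question is whether its steps are large compared with your difference.

With two-fold dilutions and eight wells each, one extra positive well moves the endpoint by an eighth of a doubling, or about 9%. A six-fold difference is about 2.6 doublings, equivalent to roughly 21 more positive wells per series. Chance in which wells receive a seed matters more than the step size, contributing roughly 1.3-fold per run as a standard error, and your agreement within two-fold already includes that. Each series also spans the full response, as the formula requires, and the negative controls argue against spontaneous aggregation.

The difference is real. Report the mean log endpoints and their ratio, with a confidence interval from the three runs, and conclude that one homogenate has about six times the seeding activity of the other under these assay conditions.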